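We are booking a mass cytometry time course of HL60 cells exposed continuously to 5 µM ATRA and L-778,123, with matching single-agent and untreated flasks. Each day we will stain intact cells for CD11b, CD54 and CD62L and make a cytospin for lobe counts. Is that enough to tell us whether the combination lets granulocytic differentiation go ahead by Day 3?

Surface antibodies detect only protein that has reached the membrane. Ongoing L-778,123 lowers all three of your markers, probably by disturbing trafficking, and also prevents lobulation. Your panel and slides could thus show arrest in differentiating cells.

Let Day 3 ITGAM, ITGB2 and JAML mRNAs settle the question. A rise resembling ATRA alone, far above the untreated and inhibitor-only flasks, indicates differentiation. Also move duplicate ATRA and combination cultures into medium free of both agents after 24 hours, washing them first. Surface markers and respiratory burst should then emerge as confirmation, although inhibitor-exposed nuclei stay unsegmented.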